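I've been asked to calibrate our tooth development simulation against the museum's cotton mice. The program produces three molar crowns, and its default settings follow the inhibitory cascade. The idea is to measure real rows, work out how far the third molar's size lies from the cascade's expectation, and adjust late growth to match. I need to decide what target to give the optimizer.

The target's sign depends on what I call size. A cotton mouse third molar averages around a tenth longer than predicted, while its length-times-width area falls short by somewhat under a tenth. Fitting lengths would push me to enlarge the tooth, and fitting areas would push me to shrink it. Neither is known to be the better readout of development, so I can't justify discarding one.

I need maximum lengths and widths for all three molars, from a single set of complete rows. After multiplying for areas, I'll calculate D = (M3 − 2 × M2 + M1)/M1 for each specimen under each measure. The two means, with their signs, become separate targets. Averaging them together would largely cancel the departures I am supposed to reproduce.

Then I'll measure the simulated crowns in the same way and record whether each version of D is above or below zero.

I'll give the optimizer both targets and accept a calibration only if it reproduces the direction of each.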